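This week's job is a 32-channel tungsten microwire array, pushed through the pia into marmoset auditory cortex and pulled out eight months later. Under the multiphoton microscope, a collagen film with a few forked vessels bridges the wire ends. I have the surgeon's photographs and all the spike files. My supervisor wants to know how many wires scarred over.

Wires could carry pia out just as silicon shanks can, so counting collagen-covered ends might mean counting normal membrane. I will trace those forks, flip the end-on view, and position it on the pre-insertion photograph. If the vessels coincide, I will keep that tissue out of my count as pia and look for scar separately. Since the approach is barely tested, I will also try deliberately wrong alignments. Then I will check the matched wires for large spikes near the end, which would support pia shifting during extraction. Quiet channels cannot tell me whether they penetrated.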